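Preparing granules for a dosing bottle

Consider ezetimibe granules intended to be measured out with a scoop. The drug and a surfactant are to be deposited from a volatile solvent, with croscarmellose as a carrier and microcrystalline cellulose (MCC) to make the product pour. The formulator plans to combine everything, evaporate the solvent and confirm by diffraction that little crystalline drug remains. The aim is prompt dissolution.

Deposit the drug on croscarmellose alone and introduce MCC after drying. This doubles early release over drying everything together, although both products can be largely amorphous. Entrapment in cellulose is the leading explanation, with slightly higher crystallinity and slower breakup of granules poorer in croscarmellose as lesser candidates.

Laboratories disagree on the ranking when the drug and formulation change. Compare both preparations, sieved alike, with a dry blend in triplicate at 10 and 45 minutes. Adopt late addition unless a simpler preparation equals or exceeds its release.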